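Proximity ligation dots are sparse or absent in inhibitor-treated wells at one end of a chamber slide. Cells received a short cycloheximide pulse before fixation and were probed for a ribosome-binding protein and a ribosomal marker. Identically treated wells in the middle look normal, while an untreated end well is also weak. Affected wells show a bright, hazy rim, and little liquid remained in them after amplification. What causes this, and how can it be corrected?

The end wells most likely dried out during amplification. Evaporation concentrates salts, impairs the polymerase and deposits fluorescent probe at the edge, explaining both the missing dots and the bright rim. The weak untreated end well and normal treated middle wells clear cycloheximide of blame.

For the next run:

- Use a sealed, prewarmed box lined with wet paper for every 37°C step, and keep it level and away from the incubator fan.
- Cover each well fully, allowing about 40 µL per square centimeter, and more if chamber walls draw liquid into a meniscus.
- Drain and refill one well at a time so cells never sit exposed.
- Vary treatment positions between slides, with a positive control at an end and in the middle.

A leaking gasket, broken hydrophobic barrier or tilted slide could also empty those wells. To distinguish these, incubate a spare slide with buffer for the full amplification time, usually 100 minutes. Liquid outside the wells indicates leakage, pooling to one side indicates tilt, and volume loss alone indicates evaporation.

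If the problem persists, fill the end wells with buffer and use only the inner ones, or invert coverslips onto reagent drops on Parafilm in a humid box. Exclude the affected wells from analysis, since rewetting will not restore reliable counts.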